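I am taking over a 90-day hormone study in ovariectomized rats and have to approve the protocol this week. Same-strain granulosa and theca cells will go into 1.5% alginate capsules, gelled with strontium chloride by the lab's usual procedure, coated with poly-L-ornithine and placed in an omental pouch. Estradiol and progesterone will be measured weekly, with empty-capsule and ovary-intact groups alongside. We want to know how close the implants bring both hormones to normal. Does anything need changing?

A hasty review would conclude that these capsules need reformulating to stop estradiol fading in the second month. That would attach a real problem to the wrong gel.

The fade occurs in some coated omental implants crosslinked with calcium. Estradiol declines from around day 40–60, while progesterone stays level, gonadotropins stay low and most cells remain alive. Labs have had different outcomes with calcium, so with that gel I would check our own weekly curves and try strontium if estradiol alone kept sinking.

Our protocol already specifies strontium chloride. With this coating, cell source and site, strontium-gelled capsules keep estradiol steady for 90 days, which covers our whole study. We are making no claims about bone or about later months. Adding a calcium arm would spend rats on a question nobody has asked me.

The scheduled bleeds will show what our implants deliver, and the two control groups provide the baseline and the target. I will compare the hormone profiles in the usual way, accounting for repeated samples from each rat. I am approving the protocol as written.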